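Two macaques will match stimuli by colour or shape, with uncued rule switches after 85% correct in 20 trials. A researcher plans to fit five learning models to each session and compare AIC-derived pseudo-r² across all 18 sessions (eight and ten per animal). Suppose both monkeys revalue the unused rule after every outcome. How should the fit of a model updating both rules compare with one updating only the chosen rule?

I start from the fact that these learning models are usually applied to choices between options with separate reward histories, where the chosen option is observable. Here the options are rules, which I can identify whenever colour and shape point to different targets. They are also linked, since one being wrong implies that the other is right. Could that make the models indistinguishable?

If the chosen-only model could reproduce the same difference between rule values just by changing its learning rate, it would. But it leaves the abandoned rule's value frozen, whereas updating both lets that value rise with errors and fall with successes on the current rule. The predictions therefore diverge around switches and exploratory choices. Steady correct runs contribute little, but repeated switches should supply useful evidence, and an extra parameter costs only one log-likelihood unit under AIC.

I also wonder whether one monkey could drive the pooled result. That would require the other to show little or the opposite effect, yet both revalue the unused rule by assumption, and they contribute similar numbers of sessions. Their effect sizes may differ, but pooling should not manufacture the ranking. Two animals mainly limit generalisation to the species.

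I expect the model updating both rules to fit better, with lower AIC and higher pseudo-r², overall and in each monkey. The margin may be modest, and it need not win every session, because both models predict the stable stretches well.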